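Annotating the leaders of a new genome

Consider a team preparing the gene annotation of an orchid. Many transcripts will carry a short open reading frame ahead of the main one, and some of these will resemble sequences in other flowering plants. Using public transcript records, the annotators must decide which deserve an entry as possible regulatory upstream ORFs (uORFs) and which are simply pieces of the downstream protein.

Retain a conserved candidate when fewer than 30% of its homologous transcripts show it fused to the main ORF. To obtain this figure, use at least ten transcripts that match the candidate and whose largest ORF matches the main ORF in frame. Score a candidate match within that ORF, in any frame, as fused, and divide the fused count by the total. The threshold is a practical one that keeps known plant regulators, with no demonstrated advantage over other filters.

It may seem simpler to treat fusions in distantly related species as proof of a faulty gene model. However, the regulatory uORF of S-adenosylmethionine decarboxylase shows exactly that pattern, with about one record in four fused. So high a proportion is known from this single family, and it describes database entries rather than transcript abundance.

Suspected fragments can yield the same proportion, so protein entries and splice variants still need inspection. The annotators should accept fusions confined to a few species and enter widely fused or borderline candidates as unresolved.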